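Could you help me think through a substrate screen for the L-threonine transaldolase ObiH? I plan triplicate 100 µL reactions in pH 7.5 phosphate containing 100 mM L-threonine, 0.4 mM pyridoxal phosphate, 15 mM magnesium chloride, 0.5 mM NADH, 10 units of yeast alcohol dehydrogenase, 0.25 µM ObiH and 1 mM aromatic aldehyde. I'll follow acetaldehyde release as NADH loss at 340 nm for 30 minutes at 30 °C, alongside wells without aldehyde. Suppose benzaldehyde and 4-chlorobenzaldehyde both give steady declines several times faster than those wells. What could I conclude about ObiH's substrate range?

Let's imagine we call both aldehydes substrates and later find no β-hydroxy amino acid. What could our blanks have missed? They capture NADH decay and acetaldehyde released from threonine alone, but omitting the aldehyde also removes any direct reaction between it and the alcohol dehydrogenase. That reaction would give a steady, aldehyde-dependent decline without ObiH.

Yeast alcohol dehydrogenase handles aromatic aldehydes poorly, so we need to ask whether it is poor enough. Each well contains 25 pmol of ObiH. At a rough turnover of 0.1 to 1 per second, that gives 0.15 to 1.5 nmol of acetaldehyde per minute. Our 10 units of dehydrogenase nominally represent 10,000 nmol per minute. It therefore needs only about 0.01% of its rated activity on the aromatic aldehyde to match even the upper estimate. Slow benzaldehyde reduction is within the ability of yeast enzyme preparations, and a para chlorine makes the carbonyl more electrophilic. At this loading, a background comparable to the signal is quite plausible. Both compounds may well be ObiH substrates, but the traces could look the same either way.

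So we can conclude only that both aldehydes stimulate NADH consumption in this mixture, and we can't yet assign or rank them as ObiH substrates. For each aldehyde, we should run the complete mixture without ObiH, subtract that rate, and check that the remainder exceeds ObiH's aldehyde-free activity and scales with ObiH concentration. If the background dominates, we can reduce the dehydrogenase while confirming that it still keeps up. Detecting phenylserine and 4-chlorophenylserine by LC-MS in reactions without dehydrogenase would settle it.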